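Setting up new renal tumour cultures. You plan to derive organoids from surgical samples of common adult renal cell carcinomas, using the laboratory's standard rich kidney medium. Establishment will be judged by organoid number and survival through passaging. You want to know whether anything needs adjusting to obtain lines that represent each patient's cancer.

The rich medium contains R-spondin1 and A83-01, two supplements these cancers can do without. Normal kidney organoids grow less when either is absent, so including them risks promoting normal contaminants, which your counts would score as success.

Remove both from the first plating onward. Retain EGF, which nearly every such tumour line requires. After two or three passages, compare a confirmed tumour mutation or copy number change with its level in the source tissue. If it holds, continue expanding. If it weakens, suspect normal overgrowth and try restarting from a purer piece.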